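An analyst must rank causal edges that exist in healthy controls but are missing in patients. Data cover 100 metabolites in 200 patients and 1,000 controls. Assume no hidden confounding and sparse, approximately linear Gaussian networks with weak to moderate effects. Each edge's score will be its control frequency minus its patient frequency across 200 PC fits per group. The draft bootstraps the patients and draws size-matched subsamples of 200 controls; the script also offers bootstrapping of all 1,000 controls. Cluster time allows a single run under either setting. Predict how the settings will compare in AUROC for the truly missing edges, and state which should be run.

A partial correlation of r gives a test statistic near 14r with 200 samples and 32r with 1,000. For effects of 0.1, 0.15 and 0.2, that means roughly 1.4, 2.1 and 2.8 in the smaller sample, against 3.2, 4.7 and 6.4 in the larger. With an illustrative threshold of 2.6, size-matched control fits miss weak edges much of the time, while full-sample fits usually find them. PC requires an edge to survive several tests, which makes low power more costly still. Since a missing edge cannot score above its control frequency, detection in controls is limiting.

The argument for matching is that unequal power makes shared weak edges look absent in patients. That bias is real. At an effect of 0.15, a shared edge might appear in 90% of full control fits and 35% of patient fits, scoring 0.55. A truly missing edge of the same strength, appearing in perhaps 5% of patient fits, would score 0.85. Matching lowers these scores to about zero and 0.3. The gap is unchanged, because it comes from the patients, although matching does help prevent shared edges from outranking still weaker missing ones.

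What matters for AUROC is how many negatives are of each kind. There are 4,950 metabolite pairs, and a sparse network has perhaps 100 to 200 edges. Shared edges are therefore only a few percent of the negatives, and nearly all the rest are pairs connected in neither group, scoring around zero. Matching improves comparisons with that small minority while sinking weak missing edges into the noise of the majority. Bootstrapping does add spurious edges, but their frequencies are generally well below those of real edges at 1,000 samples.

Using all controls should give the higher AUROC, even though some shared weak edges will rank highly. Spend the single run on bootstrapping all 1,000 controls.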